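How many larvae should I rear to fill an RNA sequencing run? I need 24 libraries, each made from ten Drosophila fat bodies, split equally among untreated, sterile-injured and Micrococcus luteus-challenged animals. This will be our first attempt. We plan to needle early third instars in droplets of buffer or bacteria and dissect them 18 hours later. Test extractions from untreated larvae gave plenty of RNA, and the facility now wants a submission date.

Your number depends on how many stay intact, and needling in aqueous droplets regularly ejects fat body and gut. Wound under mineral oil instead, dipping the challenged group in bacteria beforehand. Give every group ten minutes in oil on ice, then food. Because oil's benefit is unmeasured, pilot this and the bacterial dose before booking. For each group, divide the 80 larvae required by the fraction usable at 18 hours, meaning alive, without protruding organs and, if wounded, showing a melanized clot. Add a margin for dissection losses.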